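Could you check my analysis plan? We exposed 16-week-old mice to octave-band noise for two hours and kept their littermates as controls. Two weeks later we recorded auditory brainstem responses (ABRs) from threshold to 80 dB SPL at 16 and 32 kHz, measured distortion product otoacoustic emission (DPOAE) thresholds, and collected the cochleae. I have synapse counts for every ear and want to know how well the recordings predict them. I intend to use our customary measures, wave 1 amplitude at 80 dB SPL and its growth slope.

Go ahead with the 80 dB amplitude and the growth slope, calibrated against your own counts.

I would advise differently if these animals were old or had aged for many months after exposure. Synapse loss is then broad, and wave 1 at 60 dB SPL tends to predict it better than either of your measures. You collected the cochleae from young adults two weeks after the noise, so expect a focal lesion. The benefit of a lower level does not carry over to that kind of damage.

1. Measure wave 1 consistently in each ear at each frequency, without looking at the histology. Keep the amplitude at 80 dB SPL, and calculate the slope of amplitude against level across the whole series.
2. Pair these values with the DPOAE threshold at the same frequency and the synapses per inner hair cell at the corresponding cochlear place.
3. Fit synapses = b0 + b1 × ABR measure + b2 × DPOAE threshold, once for amplitude and once for slope. Include both exposed and control mice. Do not borrow coefficients from an aging colony, because they will tend to overestimate the synapses surviving within the lesion.
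4. Run repeated ten-fold cross-validation, keeping everything from one mouse in the same fold. Compare root-mean-square errors, and require an improvement over both an intercept-only model and a DPOAE-only model.
5. Plot residuals against threshold, frequency, and exposure group. Look especially for overprediction at the damaged place.

Expect rough estimates for individual ears, with errors of perhaps four or five synapses per hair cell. The adjusted slope may do slightly better than the amplitude, although the evidence is limited and your held-out errors should decide. There is no reason to add envelope following responses to the next cohort, since they are unlikely to tell you more about this lesion than the DPOAEs do.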